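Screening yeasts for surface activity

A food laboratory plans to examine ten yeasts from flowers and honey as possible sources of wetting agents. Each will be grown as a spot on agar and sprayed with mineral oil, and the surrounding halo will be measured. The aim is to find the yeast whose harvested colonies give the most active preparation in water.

The preparation will come from the colony, whereas the halo registers activity out on the agar. The two can rank organisms differently. In staphylococci on 1.5% tryptic soy agar, S. epidermidis can show the larger 24-hour halo while S. aureus supplies the more active extract from rinsed 18-hour colonies. Whether yeasts do likewise is unsettled, so begin by pairing the halo with a drop-spreading assay and checking for agreement.

Prepare parallel plates from three independent cultures of each yeast, choosing a temperature and growth time that suit them. Spray one set, photograph it without delay and measure the halos. Rinse unsprayed colonies with water and disperse each in 500 µL of sterile water by vortexing for 10 seconds. As a handling control, include unrinsed colonies of the same age as the sprayed ones, brought to a common optical density.

Let 20 µL drops stand on Parafilm M for one minute, next to water and 1% SDS, and measure their widths. Broader drops show higher activity. Record both rankings, and since the goal is an active extract, advance the yeast that leads in drop spreading, identifying it as that assay's winner.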